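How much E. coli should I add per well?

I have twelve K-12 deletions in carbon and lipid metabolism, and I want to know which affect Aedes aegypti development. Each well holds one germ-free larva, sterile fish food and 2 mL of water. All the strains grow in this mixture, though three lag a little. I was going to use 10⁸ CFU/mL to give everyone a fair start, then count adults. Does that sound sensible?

Best answer: Start near 10³ CFU/mL, and use 10⁸ only to test for rescue. A heavy inoculum is probably a meal in itself, stocked with nutrients from your culture medium. It can make a mutant that poorly supports development look entirely normal. Starting low forces the bacteria to build their biomass from the larval diet.

Wash the cells, serially dilute a 10⁹ CFU/mL suspension 10,000-fold in sterile water, and include 20 µL in each 2 mL. Plate to check. Nobody has established the best dose, so first try wild type at 10³, 10⁴, 10⁶ and 10⁸ alongside uninoculated wells, and adopt the lowest that reliably yields adults. Then test all twelve on equal rations.

Handle your three laggards by measuring them. For every strain, plate water over time and washed larvae through the fourth instar. Fewer adults with normal counts points to metabolism, which you should confirm by complementation. Fewer adults with low counts is ambiguous and calls for intermediate doses.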